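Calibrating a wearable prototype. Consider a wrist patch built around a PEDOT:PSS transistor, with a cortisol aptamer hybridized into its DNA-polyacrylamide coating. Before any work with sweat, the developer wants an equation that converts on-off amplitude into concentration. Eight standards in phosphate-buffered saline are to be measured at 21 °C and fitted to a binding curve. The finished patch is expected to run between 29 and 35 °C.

A curve fitted at 21 °C may point the wrong way on skin. Warming reverses the response of at least two cortisol aptamers in such gels, and one goes silent partway despite binding in solution. A simple gain correction cannot recover a missing signal.

First measure the signed response to a near-saturating dose at about 21, 25, 29 and 35 °C, with vehicle and nonspecific DNA controls. Examine silent cases by calorimetry, and titrate separately at each responsive temperature. Build the conversion on one polarity only if that sign persists across the wearing range.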